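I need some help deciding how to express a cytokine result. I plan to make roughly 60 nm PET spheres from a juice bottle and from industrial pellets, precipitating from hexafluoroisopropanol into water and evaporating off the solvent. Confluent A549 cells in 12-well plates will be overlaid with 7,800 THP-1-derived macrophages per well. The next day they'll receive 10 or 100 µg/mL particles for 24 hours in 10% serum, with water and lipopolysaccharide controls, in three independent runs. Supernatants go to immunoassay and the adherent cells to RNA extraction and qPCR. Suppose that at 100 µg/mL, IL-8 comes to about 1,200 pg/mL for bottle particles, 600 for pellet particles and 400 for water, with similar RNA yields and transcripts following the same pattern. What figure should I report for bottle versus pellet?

IL-8 in a supernatant depends on both the number of cells and how much each releases, so I would first ask whether the particles left different numbers of cells alive. For cell loss alone to explain 600 against 1,200 pg/mL, the pellet wells would need to have lost about half their producing cells. Losing that much of the monolayer would clearly lower the RNA yield, and your yields are similar. The macrophages are too few to register in total RNA, but killing them off would not by itself explain why both preparations raise IL-8 above water. The transcripts, normalized to a reference gene, also follow the protein, which supports a real difference in expression across the co-culture. There is no reason here to correct for cell number.

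That leaves the arithmetic. Relative to water, bottle particles give a threefold level and pellet particles a 1.5-fold level. Subtracting the baseline gives increases of 800 and 200 pg/mL, but their fourfold ratio describes only the increments and is sensitive to noise in the smaller one. The direct ratio is clearer. Calculate it within each run, then give the geometric mean and its confidence interval across the three runs.

Report that at 100 µg/mL, bottle particles gave about twice the IL-8 of pellet particles, at 1,200 versus 600 pg/mL, with 400 pg/mL in the water control.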